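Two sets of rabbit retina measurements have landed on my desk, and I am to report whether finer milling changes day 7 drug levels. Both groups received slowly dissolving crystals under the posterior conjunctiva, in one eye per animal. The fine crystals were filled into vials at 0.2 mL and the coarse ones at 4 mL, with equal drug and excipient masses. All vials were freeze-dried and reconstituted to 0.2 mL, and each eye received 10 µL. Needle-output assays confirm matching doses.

The usual approach is to compare concentrations at equal dose and credit any difference to the formulation. Its flaw is that equal doses of a subconjunctival suspension need not deliver equally when their injection volumes differ. A large, dilute bleb can give several times lower retinal levels, perhaps because more conjunctival vessels and lymphatics drain it, although the evidence is slim.

Does that affect my comparison? The fill volumes differed twentyfold, but that water was removed before dosing. Every eye received 10 µL at the same concentration and site. There is no difference in injected volume to confuse with milling, so the ordinary analysis stands.

I will take natural logs of the concentrations and compare the groups with Welch's t test, counting each animal once. Exponentiating the fine-minus-coarse difference in means, and its 95% confidence limits, gives the geometric mean ratio and its interval. I will report that as the effect of milling on day 7 retinal levels, with no volume adjustment or extra group.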